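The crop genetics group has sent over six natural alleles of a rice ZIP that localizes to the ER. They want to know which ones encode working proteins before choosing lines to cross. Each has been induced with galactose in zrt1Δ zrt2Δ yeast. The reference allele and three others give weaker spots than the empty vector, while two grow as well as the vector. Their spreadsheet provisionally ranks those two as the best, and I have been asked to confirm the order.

The ranking could be upside down. It assumes that zinc-poor yeast must welcome more cytosolic zinc, yet an active ER ZIP can apparently deliver enough to hold them back. The two healthy strains might carry inactive or poorly expressed proteins.

First comes the experiment that matters most. I'll spot all six beside the vector on plain galactose and on galactose containing 20 µM TPEN, cutting the concentration if the vector grows badly. I want TPEN because it crosses membranes, while EDTA acts largely in the medium.

Next I'll score each allele against its own untreated spots. Catching up with an inhibited vector means nothing. An actual gain in growth points to surplus cytosolic zinc, since further zinc deprivation shouldn't help cells burdened by a foreign protein or short of zinc in the ER.

If there are plates to spare, I'll add a set with 3 mM ZnCl₂, as lower amounts may show nothing. Worse growth would back up a TPEN rescue, but by itself could be one stress stacked on another, and it needn't mean that the protein reached the cell surface. Better growth would suggest ER depletion. An allele that responds to neither treatment remains unclassified.

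Then I'll examine both pools in induced cultures, relative to the vector. Transport should dim a ZRT1 promoter-luciferase reporter, which runs opposite to cytosolic zinc. It should also reduce alkaline phosphatase activity, which I'll read as p-nitrophenyl phosphate hydrolysis at 405 nm with equal lysate protein. Low phosphatase alone won't tell me why growth is poor.

I'll describe rescued alleles as "consistent with zinc transport into the cytosol." The basis for all this is indirect and comes from one insect protein, so rice may behave differently. Zinc add-back will help address TPEN's affinity for other metals, and a transport-dead version will test dependence on activity. Protein levels and location in yeast need separate checks before anyone plans crosses.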